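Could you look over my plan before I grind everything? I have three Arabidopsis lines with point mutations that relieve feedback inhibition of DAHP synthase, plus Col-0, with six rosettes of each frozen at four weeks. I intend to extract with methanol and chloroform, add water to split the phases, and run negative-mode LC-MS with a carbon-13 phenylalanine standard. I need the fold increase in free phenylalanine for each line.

Replace the water with pH 10 buffer. Your mutants probably accumulate arogenate, and unbuffered extraction converts about half of it to phenylalanine. Col-0 has little, so your fold increases could be inflated as much as sixfold, though that ceiling is only a rough guide. Your labelled standard corrects losses and cannot reveal this gain.

1. Extract 30–40 mg of powder for an hour on ice in 400 µL of 2:1 methanol:chloroform containing your standard and 25 µM norvaline.
2. Spin at 20,000 × g for 5 minutes at 4 °C.
3. Mix 175 µL of supernatant with 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol, pH 10.
4. Vortex for 5 minutes, spin again, and freeze-dry up to 250 µL of upper phase.
5. Dissolve it in 100 µL of 80% methanol containing 1 mM NaOH.
6. Run zwitterionic HILIC and quantify the m/z 164.071 peak that coelutes with your standard. The later peak is arogenate converting in the instrument, and fragmentation cannot distinguish them.

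Also process a second aliquot with water and no NaOH. More phenylalanine with less arogenate there indicates conversion.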